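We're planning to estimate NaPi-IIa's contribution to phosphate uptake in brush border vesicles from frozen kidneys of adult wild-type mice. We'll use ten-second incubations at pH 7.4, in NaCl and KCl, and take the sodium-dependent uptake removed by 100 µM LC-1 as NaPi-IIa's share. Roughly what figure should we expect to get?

Whenever a share comes from subtracting one inhibited rate, I ask what else the compound stops. Relatives of the target can be swept into the total, provided that they are both sensitive and doing an appreciable part of the work.

NaPi-IIb and IIc meet the first condition, because LC-1 inhibits every SLC34 transporter. In human kidney vesicles they meet the second too, carrying some 20–40% of uptake, so NaPi-IIa must be measured there with a selective compound like BAY-767.

Your vesicles are from mice, where those two carry almost nothing, and blocking them barely changes the subtraction. Run your plan in triplicate with 1% DMSO throughout, and expect a NaPi-IIa share of about 80%.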